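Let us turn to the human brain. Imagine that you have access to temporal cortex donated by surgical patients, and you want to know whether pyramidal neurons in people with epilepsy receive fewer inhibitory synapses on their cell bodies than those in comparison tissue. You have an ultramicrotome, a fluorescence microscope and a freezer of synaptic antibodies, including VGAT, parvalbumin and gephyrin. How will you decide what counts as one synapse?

Identify each synapse by its presynaptic proteins and its receptors, and ask about gephyrin only afterwards.

You may be tempted to count boutons with gephyrin opposite them. On pyramidal somata in layers 2/3 and 5 of mouse somatosensory cortex, that throws away something like a fifth to a third of inhibitory synapses, parvalbumin ones included. That is where the effect is established, and even there the answer varies with the laboratory. For human cortex you have to find out for yourself. Nor can you count every bouton that touches the cell, because its synapse may be on the cell next door.

So cut serial sections at 70 nanometres for array tomography. Demand GAD, VGAT and synapsin together on at least two consecutive sections, and GABA-A receptor α1 beside them on at least one. Then note parvalbumin and gephyrin for each site. People have used this rule in practice, but it hasn't been tested head to head, and it cannot see a synapse without detectable α1. If you can afford the labour, you can use electron microscopy instead, asking for synaptic ultrastructure and GABA label on at least two consecutive sections.

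Now test gephyrin in your material. Take about three donors from each group. You need both groups, because a marker that missed more in one would look like synapse loss. Hide the gephyrin channel and choose about a hundred parvalbumin/VGAT contacts per donor, with α1 facing the soma. Uncover gephyrin and score every plane as you normally would. Look at neighbouring dendrites to verify the stain, and slide the channels out of register to estimate chance overlap. This tells you whether you are missing synapses, and leaves the reason open.

Are nearly all positive in both groups, far above chance? Then keep gephyrin for your parvalbumin counts. If not, confirm at high resolution that the negatives are synapses, and once they are confirmed, drop the requirement.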